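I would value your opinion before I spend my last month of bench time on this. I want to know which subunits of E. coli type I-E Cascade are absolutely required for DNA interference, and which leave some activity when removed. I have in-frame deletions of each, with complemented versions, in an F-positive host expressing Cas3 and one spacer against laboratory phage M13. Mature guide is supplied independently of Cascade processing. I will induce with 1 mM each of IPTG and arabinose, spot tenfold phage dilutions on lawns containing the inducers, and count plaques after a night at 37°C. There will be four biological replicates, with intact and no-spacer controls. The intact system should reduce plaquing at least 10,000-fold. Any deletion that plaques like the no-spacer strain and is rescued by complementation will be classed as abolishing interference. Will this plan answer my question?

The genetics looks sound. In-frame deletions and complementation deal with polar effects, and supplying mature guide separately means that removing the processing subunit will not fail merely for lack of guide. Loss of the F pilus would mimic resistance to M13, but it cannot explain a deletion that plaques freely. Rare escape phage should matter only near the bottom of your range.

The difficulty is at the top of that range, where you intend to distinguish little activity from none. What must happen for a plaque to disappear? Interference has to stop the first infection or hold back its spread enough to leave no visible mark. M13 replicates quickly once inside, and infected cells keep releasing phage. A crippled Cascade that destroys targets slowly could lose that race almost every time, leaving the overnight count unchanged. Even one that stopped a fifth of infections would be hard to distinguish from the no-spacer strain by spotting dilutions.

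Your 10,000-fold window therefore shows how well the intact complex protects, without establishing how weak a complex you could detect. Full induction helps, but cannot guarantee that a poorly assembled complex catches up. Further replicates would sharpen the same measurement, and complementation would rescue a partly active mutant just as it would a dead one. You could thus call a subunit absolutely required when it belongs in your other category.

Weak activity has a better chance of showing when its effects accumulate. A low-copy plasmid lost from an extra five percent of cells per generation would, after forty generations, be retained at roughly an eighth of the control level. I cannot predict which deletion, if any, would behave that way, but I am confident that plaques alone cannot exclude it.

Keep the plaque assay, and spend part of the month measuring loss of a plasmid carrying the same protospacer and PAM during induced, unselected passage. Compare each deletion against a matching target-free plasmid. Reserve your strongest category for deletions negative in both assays, and state the detection limit.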